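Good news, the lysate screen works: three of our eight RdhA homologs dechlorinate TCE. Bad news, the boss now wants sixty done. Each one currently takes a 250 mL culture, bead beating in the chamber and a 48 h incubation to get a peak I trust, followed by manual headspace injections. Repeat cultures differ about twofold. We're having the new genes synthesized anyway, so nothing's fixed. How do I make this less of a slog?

I'd work on activity per cell first. Needing 250 mL and 48 h suggests that little of your enzyme is folded and loaded, and improving that lets you shrink everything else.

1. Optimize the host and promoter with your three positives. If you can get a ΔiscR or Suf-restored BL21(DE3), try it with btuCEDFB coexpressed for B12 uptake. Among stock strains, start with DH5α and a trc vector such as pTrcHisA. This can give much more activity than T7 in plain BL21(DE3), perhaps because folding and loading keep pace, but may not suit every homolog, so compare all three. Add btuCEDFB on high-copy pRSFDuet, which can help even without T7 polymerase. Supply about 5 µM hydroxocobalamin, 100 µM iron and 200 µM cysteine, and induce anaerobically overnight at 16 to 18 °C. Uneven loading may also explain some of your scatter.

2. Settle the design before ordering. Get the genes codon optimized and cloned into the winning vector, without Tat signals and with the same tag. Pilot a trigger factor fusion or RdhT coexpression for solubility.

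3. Scale down to 10 to 25 mL cultures. Diluting your improved lysate tenfold will tell you whether that's realistic.

4. Replace bead beating with anoxic BugBuster or lysozyme plus nuclease, checking once against beads. Try whole cells too, since reduced methyl viologen can get in and you may not need lysis.

5. Run reactions directly in headspace vials with PTFE-lined crimp caps. Start with 1 to 2 mL containing 1 mM methyl viologen, 2 to 5 mM titanium(III) citrate and 0.2 to 0.5 mM TCE. Incubate overnight, stop with acid, and measure products against an internal standard. An autosampler is worth borrowing or paying for.

6. Run about twenty genes per batch, in duplicate cultures, with a known positive and an empty vector. Twofold scatter is fine for finding hits, so save triplicates for ranking them.

If you're stuck with manual injections, pool lysates in fours and split the positive pools, but only among distant homologs where you expect few hits. At three in eight, pooling saves nothing.

Blot the soluble fraction of the negatives, and score those without soluble protein as untested. Retest your five negatives in the improved system, since poor loading can hide activity. Dehalococcoides enzymes are particularly difficult in E. coli, so try a few before buying dozens.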